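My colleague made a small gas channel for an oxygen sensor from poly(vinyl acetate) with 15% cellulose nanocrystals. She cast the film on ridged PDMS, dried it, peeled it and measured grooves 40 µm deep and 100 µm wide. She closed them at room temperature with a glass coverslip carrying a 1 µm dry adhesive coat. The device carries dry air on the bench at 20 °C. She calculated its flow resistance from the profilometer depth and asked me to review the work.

Her approach is sound. The depth would be suspect if she had soaked and thermally bonded the film, since that removes half or more of it unless the film is first heat-pressed on its mold. Wide channels can also collapse when wet and implanted. Her composite stays dry and stiff throughout assembly and use, under a rigid lid with too little adhesive to fill the groove. She can keep the casting process and the 40 µm value, run the usual dry leak check, and go on to calibrate the sensor.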